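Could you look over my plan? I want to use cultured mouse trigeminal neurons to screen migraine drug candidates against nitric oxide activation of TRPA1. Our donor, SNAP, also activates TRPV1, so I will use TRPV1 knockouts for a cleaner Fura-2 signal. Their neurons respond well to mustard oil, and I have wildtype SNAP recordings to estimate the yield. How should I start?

Pilot SNAP in the knockouts first, measuring amplitude and responder counts. Deleting TRPV1 can nearly abolish TRPA1 responses to SNAP even while mustard oil works. Alongside, test wildtype cells with 1 µM BCTC, since acute TRPV1 blockade largely spares those responses and may suit your screen better. If only deletion removes them, try ten minutes of pretreatment with 100 µM forskolin and 50 µM m-3M3FBS. Recovery suggests that TRPA1 had lost TRPV1's support. Evidence is thin, labs differ, and many knockout neurons still respond to lidocaine or hemin, so let your trigeminal pilot decide.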